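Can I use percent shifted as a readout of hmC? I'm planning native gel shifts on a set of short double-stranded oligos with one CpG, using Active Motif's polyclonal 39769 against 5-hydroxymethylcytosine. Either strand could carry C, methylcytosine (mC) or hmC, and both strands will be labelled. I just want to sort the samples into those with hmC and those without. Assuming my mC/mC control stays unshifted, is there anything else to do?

Sorting straight from that gel would put samples that contain hmC in your negative pile. In short duplexes, 39769 barely binds an hmC whose opposite cytosine is unmodified, even at a 1:100 dilution. It does bind hmC/mC and hmC/hmC, so you could have plenty of convincing positives and no hint of trouble. The reason for the preference is unknown.

Your control answers a different question. An unshifted mC/mC lane shows that the antibody isn't mistaking methylation for hmC. It can't show that every hmC is being detected.

Since you only need presence or absence, take the other strand out of play. Dilute the oligos to probe concentration, heat them to 95°C until fully denatured, and transfer them directly to ice before adding antibody. Treat the mC/mC control the same way, and use a single hmC strand as your positive. Complementary oligos can reanneal during incubation, so use a lane without antibody to verify that yours remain single-stranded. Then call a sample hmC-positive when its denatured DNA shifts clearly more than the methylated control.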